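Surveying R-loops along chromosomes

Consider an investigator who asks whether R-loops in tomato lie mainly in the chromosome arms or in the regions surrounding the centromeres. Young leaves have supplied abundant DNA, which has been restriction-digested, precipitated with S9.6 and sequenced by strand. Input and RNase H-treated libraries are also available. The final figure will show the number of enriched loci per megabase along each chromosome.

Fragmentation becomes critical when the ends of individual hybrids are sought. Such work uses mung bean nuclease (5 U per 100 µl, overnight, 37 °C), which removes displaced strands and cleaves junctions while largely preserving hybrids; S1 maps them less faithfully. Here, loci are counted per megabase, a scale far larger than the broadening caused by restriction fragments. The existing libraries are therefore adequate. Call peaks against input, retain those erased by RNase H, count them in each window, and compare the regions, allowing for differences in mappability.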